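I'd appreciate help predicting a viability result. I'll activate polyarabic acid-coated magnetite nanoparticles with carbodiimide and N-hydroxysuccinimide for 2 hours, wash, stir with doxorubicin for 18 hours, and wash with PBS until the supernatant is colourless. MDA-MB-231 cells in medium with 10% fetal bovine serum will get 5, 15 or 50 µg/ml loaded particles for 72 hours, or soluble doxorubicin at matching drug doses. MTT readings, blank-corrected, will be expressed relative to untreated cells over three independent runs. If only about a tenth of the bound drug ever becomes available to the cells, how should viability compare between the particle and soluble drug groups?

Let's begin with what MTT measures, which is absorbance near 570 nm from formazan made by metabolically active cells. Doxorubicin lowers it by stopping growth and killing cells. If only a tenth of the bound drug becomes available, each particle dose should act roughly like a tenth of its matching soluble dose, and perhaps less if release is slow.

Now suppose no drug became available at all. Could the carrier lower the signal? Iron oxide can cause oxidative stress, but polysaccharide-coated magnetite at 5–50 µg/ml in serum is generally well tolerated. The coupling reagents are washed out, and leftover active esters hydrolyse during the long incubation. We would expect viability near untreated levels, perhaps roughly 10–20% lower at the top dose. To erase a tenfold difference in drug exposure, the carrier would need to cause much more damage than that.

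Could the particles instead hide cell loss? Magnetite absorbs at this wavelength, and cell-free blanks may miss what the cells retain. However, the top dose puts only about 5 µg in a 100 µl well, contributing roughly a tenth of an absorbance unit or less, against an untreated signal near one. That could lift a low reading somewhat, but would not create a large gap. Particle-treated cells without MTT would measure this offset, and unloaded particles would check carrier toxicity.

We should therefore expect higher viability with the particles than with matched soluble doxorubicin, with the particle curve shifted roughly tenfold towards higher nominal drug doses. For illustration, 5% loading would give about 0.5, 1.4 and 4.6 µM total drug, but only 0.05, 0.14 and 0.46 µM available. With a rough 72-hour IC50 of a few tenths of a micromolar, soluble drug would suppress viability substantially throughout, while the particles would go from little effect to moderate inhibition. The gap would narrow wherever both treatments approach no effect or maximal killing.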